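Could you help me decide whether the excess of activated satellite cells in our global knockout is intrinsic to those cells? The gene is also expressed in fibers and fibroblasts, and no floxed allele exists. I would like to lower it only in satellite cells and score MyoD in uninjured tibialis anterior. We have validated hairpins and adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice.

Before building an allele, try tail-vein RCAS carrying shRNA and mCherry after tamoxifen. Despite favoring dividing cells, it labels enough TVA-expressing satellite cells here to score a knockdown. Whether they are resting when infected is unknown, and success differs by lab. First give control virus to TVA-positive and TVA-negative mice, with EdU throughout dosing and several days beyond. If three-week labeling is scorable, TVA-dependent and mostly EdU-negative, compare your hairpins with titer-matched scrambled virus. Increased MyoD with confirmed depletion supports an intrinsic role. If the pilot fails, build the conditional allele.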